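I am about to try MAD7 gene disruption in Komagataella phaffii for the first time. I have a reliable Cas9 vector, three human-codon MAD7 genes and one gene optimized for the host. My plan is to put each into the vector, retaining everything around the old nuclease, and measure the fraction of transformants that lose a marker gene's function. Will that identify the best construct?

Each fraction you measure reflects nuclease production, nuclear entry, cutting and cell survival together. If your vector supplies the usual SV40 nuclear localization signal, all four genes may look weak, and you could discard an excellent one. With human-codon MAD7, the host's Set7 signal can turn a few percent disruption into half or more.

Make eight constructs, giving each gene a single C-terminal signal from either SV40 or Set7. Use the same promoter and GUT1 guide throughout. A sensible guide has a 21-nucleotide spacer beside a motif beginning with three thymines, on the developer's E. coli scaffold between ribozymes. Try at least two spacers before settling on one.

For every construct, record total transformants and check 40–70 random ones for poor growth on glycerol. I would expect a human-codon Set7 version to lead. The host-optimized gene may give sparse plates and little editing, though toxicity is only a suspected cause.

This ranking has not been established across loci or promoters, so retest your winner on other genes and confirm frameshifts by sequencing.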